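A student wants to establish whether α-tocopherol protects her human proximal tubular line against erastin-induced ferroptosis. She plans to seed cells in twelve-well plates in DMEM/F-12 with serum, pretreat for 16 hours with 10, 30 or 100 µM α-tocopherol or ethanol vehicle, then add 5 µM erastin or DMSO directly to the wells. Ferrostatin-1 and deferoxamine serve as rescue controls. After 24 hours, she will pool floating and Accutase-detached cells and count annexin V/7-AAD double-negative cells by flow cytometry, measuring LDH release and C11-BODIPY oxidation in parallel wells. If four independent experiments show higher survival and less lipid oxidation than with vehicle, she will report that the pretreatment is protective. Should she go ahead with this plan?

Picture what happens to a tubular cell in one of these wells. For 16 hours it takes up α-tocopherol, helped by serum lipoproteins, and incorporates it into its membranes. Erastin then blocks cystine import, glutathione falls over several hours, and lipid peroxidation begins to spread. Tocopherol is in the right place to interrupt that chain reaction.

Because erastin goes directly into the wells, tocopherol remains present during the challenge. That would matter if she claimed a lasting adaptation after its removal, but she is asking whether it protects. A washout would leave membrane tocopherol behind anyway. Direct addition also avoids giving the cells fresh cystine and serum just as the challenge begins.

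Could serum antioxidants or overnight growth make the cells resistant to 5 µM erastin? They could, but we would see little killing against DMSO, rather than false protection. Rescue by ferrostatin-1 and deferoxamine would support death that depends on both lipid radicals and iron.

At harvest, dying cells may float away or disintegrate. Pooling floating and attached cells limits that loss, while counting double-negative cells measures survivors without asking annexin V to identify the death pathway. Accutase might finish off fragile cells, but LDH release in parallel wells gives us a check that involves no detachment.

By 24 hours, the most oxidised vehicle-treated cells may already have ruptured, so C11-BODIPY could miss the peak. That would tend to shrink the difference she hopes to see. Tocopherol also suppresses oxidation of the probe, but it does so by trapping membrane radicals, which is the activity of interest, and survival is measured independently.

I am fairly confident that these risks are unlikely to produce false protection. She should go ahead as planned, and the stated results would support calling this regimen protective in her line.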